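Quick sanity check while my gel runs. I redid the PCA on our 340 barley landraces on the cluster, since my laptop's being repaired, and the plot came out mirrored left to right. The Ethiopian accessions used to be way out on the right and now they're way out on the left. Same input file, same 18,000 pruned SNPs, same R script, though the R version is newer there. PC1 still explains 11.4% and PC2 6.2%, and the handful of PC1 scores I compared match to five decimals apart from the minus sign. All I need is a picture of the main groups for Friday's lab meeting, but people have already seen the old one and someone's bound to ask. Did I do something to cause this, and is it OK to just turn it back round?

You did nothing wrong, and it's fine to turn it back round. The sign of a principal component is arbitrary, so a different R version or linear algebra library can return the same axis pointing the other way. Identical variance explained and scores matching to five decimals show that you have the same result, with all the distances and groups unchanged.

Assuming you used prcomp and called the result pca, run `pca$x[, 1] <- -pca$x[, 1]` before plotting. Do the same to `pca$rotation[, 1]` so that the SNP loadings stay consistent with the scores.

A fixed flip would mirror the plot again when your laptop comes back, so it's worth having the script apply it only when the mean PC1 score of the Ethiopian accessions is negative. They'll then land on the right on any machine.

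For Friday, show it in the familiar orientation, with the same axis labels and percentages. If it comes up, just say that the direction of a PC is arbitrary and you've set it to match the earlier figure.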